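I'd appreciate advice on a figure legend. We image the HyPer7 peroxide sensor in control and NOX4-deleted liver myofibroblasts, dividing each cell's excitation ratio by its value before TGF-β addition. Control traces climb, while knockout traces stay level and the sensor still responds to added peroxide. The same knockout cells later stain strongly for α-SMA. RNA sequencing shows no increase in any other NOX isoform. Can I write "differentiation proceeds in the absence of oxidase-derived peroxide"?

Every trace is divided by its own starting ratio, so both genotypes begin at one even if the knockout starts far more oxidised. Cells lacking NOX4 can lose the TGF-β rise yet hold a higher baseline through NOX1.

Replot the undivided ratios, acquired with identical settings, against fully reduced and oxidised sensor controls. Because the sensor also reflects cellular reducing capacity, confirm production with Amplex Red. Compare H₂O₂ / (mg protein × hours) for both genotypes, with and without TGF-β. High, level knockout output would undermine your legend.

Next, look up CYBA, NOXO1, NOXA1 and RAC1 in your sequencing data and blot any that change. Steady NOX1 can accompany sharply increased p22phox, the CYBA product, which may be what boosts its activity.

Then give the knockout NOX1 siRNA, avoiding a stable double deletion that may fail. Require both peroxide and α-SMA induction to decline. This pattern is not seen by every group, so check it with single and paired knockdowns in unedited cells and another line. Meanwhile, write "NOX4 deletion alone did not prevent differentiation."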